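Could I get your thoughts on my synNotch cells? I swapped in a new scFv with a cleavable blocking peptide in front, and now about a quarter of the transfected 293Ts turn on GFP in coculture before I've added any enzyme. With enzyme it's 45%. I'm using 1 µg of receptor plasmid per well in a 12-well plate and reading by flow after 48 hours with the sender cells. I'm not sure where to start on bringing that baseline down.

Start by cutting the receptor plasmid. Overexpressed synNotch often fires without ligand, and 1 µg is a lot for that well. Try 30, 100 and 300 ng alongside your current dose, topping up with empty vector.

At each dose, compare antigen-negative senders, positive senders, and positive senders plus enzyme. Include reporter-only cells and the unmasked scFv receptor, and read at 24 and 48 hours. Gate out the senders and compare GFP intensity at matched receptor expression.

If GFP appears with negative senders but not in reporter-only cells, the receptor itself is leaking. Use the lowest dose that still responds, then move to low-copy lentiviral expression and sort for quiet cells. Adding the short hydrophobic RAM sequence from Notch just inside the membrane, as in enhanced synNotch, can also help. If reporter-only cells glow, reduce the reporter plasmid or use a quiet integrated clone.

If the background needs antigen, the mask is either being cut or being outcompeted at the cell contact. If your linker has an MMP site, the 293Ts' own MMPs could be cutting it. That varies between labs and linkers, so check with a noncleavable linker of the same length. If it silences the baseline, try shorter coculture and a more selective cleavage site, such as 3C. If it doesn't, use senders with less antigen or a tighter mask. Should you need to keep an MMP site that gets clipped, consider 293Ts lacking MMP-2, -11, -15, -16 and -17, though the senders may cut it too.

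Avoid broad metalloprotease inhibitors as a test for clipping, because synNotch needs ADAM cleavage to signal and they would give you a false fix.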